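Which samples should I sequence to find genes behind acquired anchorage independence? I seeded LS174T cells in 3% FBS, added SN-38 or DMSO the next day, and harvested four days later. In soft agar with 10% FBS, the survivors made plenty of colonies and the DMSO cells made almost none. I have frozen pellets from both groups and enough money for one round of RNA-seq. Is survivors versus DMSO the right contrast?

Best answer: Before sequencing, find out whether anything was acquired. Five days in 3% FBS can nearly abolish colony formation in a competent line, and 10% FBS in the agar may not rescue it. Your gene list could describe escape from that suppression.

Repeat the culture with DMSO and SN-38 in both 3% and 10% FBS, holding each level from seeding to harvest. At minimum, add DMSO cells grown in 10%. Harvest everything into 10% FBS, plate equal viable numbers in triplicate, and score after 10 to 20 days. Divide colonies by viable cells plated, then subtract DMSO from SN-38 within each serum level.

Look at the 10% DMSO wells first. If they grow well and survivors beat only the 3% control, the drug may have preserved or restored an existing ability. In that case, sequence the full-serum cells too, so you can see which genes simply return to their usual levels. An increase in colonies at both serum levels supports your original question.

Evidence for this serum effect is qualitative and limited to one line, so let your own controls decide.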